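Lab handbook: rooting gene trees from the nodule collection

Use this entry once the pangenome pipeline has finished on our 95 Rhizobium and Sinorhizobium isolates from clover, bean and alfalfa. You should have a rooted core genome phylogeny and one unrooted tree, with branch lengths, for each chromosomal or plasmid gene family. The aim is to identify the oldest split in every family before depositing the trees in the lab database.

The usual approach is to accept the cheapest reconciliation at default costs, but this underprices transfer for rooting and puts roots near the tips in highly mobile families.

1. Apply minimal ancestor deviation (MAD) first, because it tolerates transfer and tree error. It minimizes the root mean square of 2d(a,i)/d(i,j) − 1 over tip pairs i and j, with ancestor a and path length d.
2. Reconcile against the core phylogeny and record transfers per tip, because this determines which method to trust.
3. At about 0.05 or fewer (0.1 for nearly error-free trees), reroot by parsimony using loss 1, duplication 2 and transfer 5. Expensive transfers improve roots even when exchange is common.
4. Otherwise retain MAD, even at a slightly worse reconciliation score, because adjusting costs cannot rescue these families.
5. Compare the smaller-to-larger root clade size ratio of widespread families with the core phylogeny's. Agreement gives indirect reassurance, provided transfers seldom cross the deepest split.
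6. Label families with markedly unequal rates, since these can mislead MAD.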